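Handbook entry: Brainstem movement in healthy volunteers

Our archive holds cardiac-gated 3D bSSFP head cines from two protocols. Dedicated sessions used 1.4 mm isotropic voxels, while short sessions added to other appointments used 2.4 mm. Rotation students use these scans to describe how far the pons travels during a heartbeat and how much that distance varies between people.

Most people would match matrix size and smoothing in millimetres, then pool everything. Yet phase-based optical flow can still overestimate displacement with voxels beyond about 1.8 mm. It reads motion from intensity, so partial volume need not dilute movement.

1. Summarize only the 1.4 mm scans, because mixing protocols can mimic differences between people.
2. Report the others separately and unscaled, because the evidence is qualitative and supplies no correction.
3. Before any pooling, scan one volunteer twice per protocol, since the repeats show whether the resolution difference exceeds ordinary variability.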